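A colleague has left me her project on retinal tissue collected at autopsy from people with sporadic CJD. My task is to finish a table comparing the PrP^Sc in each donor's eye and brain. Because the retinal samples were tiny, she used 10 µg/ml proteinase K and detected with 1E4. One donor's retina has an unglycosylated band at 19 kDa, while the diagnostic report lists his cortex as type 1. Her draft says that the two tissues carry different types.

Before I believe in a tissue difference, I have to account for her digest. In brain, type 1 itself can give 19 kDa with 1E4 at 5–10 µg/ml, as can protease-sensitive abnormal PrP. Perhaps the antibody favors a short, fragile fragment, though that is unproven. The evidence comes from very few brains, and I do not know whether retina behaves likewise. For now, that table cell says "undetermined."

Rerunning her digest would settle nothing. I will split fresh retinal homogenate and his cortex across 0, 5, 10, 25, 50 and 100 µg/ml for an hour at 37 °C, then probe with 1E4 and 3F4. Both reference types and non-CJD brain and retina get the same treatment.

Only lanes above 25 µg/ml count, and only where the references separate properly and the negatives are clean. If the retina switches to 21 kDa, it matches his cortex. If 19 kDa endures with both antibodies, her interpretation gains support. If everything vanishes, I assign no type, since either scarce material or protease sensitivity could explain the loss.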